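The most forceful version of a preparation is often not its most productive. Nuclei for sequencing are usually freed with detergent, but those of frozen shrimp digestive gland come out on thawing alone. Detergent then probably attacks them directly, and the poor recovery looks like a need for harsher treatment.

Ketones in natural organic matter are labelled with ammonium acetate and a reducing agent. Labelling rises with dose and then declines, for reasons unknown, so that an overdosed sample resembles an underdosed one. These cases share no known mechanism, but in both, too much is easily read as too little.

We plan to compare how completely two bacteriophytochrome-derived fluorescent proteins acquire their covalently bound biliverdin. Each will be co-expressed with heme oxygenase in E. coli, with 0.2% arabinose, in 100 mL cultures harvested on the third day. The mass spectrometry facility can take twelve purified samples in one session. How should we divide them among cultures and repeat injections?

Every sample is to be made under one heavy stimulus, and replication cannot reveal whether that stimulus overshoots. The inducer stands where the detergent and labelling reagents stood. Empty chains would suggest poor attachment or too short a culture, when there might simply be too much protein. The better-expressed candidate could even be ranked as the worse binder.

In the biliverdin-binding dimer smURFP, occupancy is governed by expression level, with no ceiling at one chromophore per dimer. Cutting arabinose from 0.02% to 0.002% takes it from roughly a fifth of chains to nearly nine tenths, probably because biliverdin supply can then keep pace. Whether these two proteins behave similarly must be tested. Spend the twelve slots on two proteins, three doses (0.2%, 0.02% and 0.002%) and two independent cultures. Use denaturing intact-protein LC-MS, include the elution of both forms, and calculate holo/(apo + holo). Record yield too, and if occupancy rises as induction falls, compare the proteins at similar, low expression.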